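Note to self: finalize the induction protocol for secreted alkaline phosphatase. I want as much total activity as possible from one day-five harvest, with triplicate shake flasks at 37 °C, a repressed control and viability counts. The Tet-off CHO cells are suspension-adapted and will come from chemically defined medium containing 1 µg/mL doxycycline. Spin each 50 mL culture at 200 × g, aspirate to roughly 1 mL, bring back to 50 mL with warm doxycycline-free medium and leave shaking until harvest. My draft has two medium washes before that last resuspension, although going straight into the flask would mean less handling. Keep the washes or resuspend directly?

After the first spin, the cells sit in about 1 mL of medium holding 1 µg of doxycycline. Topping up to 50 mL leaves 20 ng/mL, ample to keep a typical Tet-off promoter repressed, and decay at 37 °C cannot be relied on to remove that in time. Direct resuspension could therefore cost most of the harvest. Two washes add two more fiftyfold dilutions, giving about 0.008 ng/mL, which looks safely low.

But that arithmetic only follows the liquid. The cells have been soaking in a fairly lipophilic drug that enters them and associates with membranes and proteins. Some leaves during each brief wash, while the rest rides down with the pellet and seeps out once the cells are warm and shaking. In your draft, it then stays in the flask for five days.

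Could that be enough to matter? Suppose a culture contains fifty million cells, or roughly 0.1 mL of cell volume. Even without concentrating the drug, they would hold about 100 ng, equivalent to 2 ng/mL in the final flask. The washes will remove some of that, while cellular accumulation would raise it. The true remainder is uncertain, but fractions of a nanogram per milliliter can partly repress Tet-off. Your repressed control would not reveal the loss, because a half-induced culture still looks excellent beside it.

The remedy is to let that drug emerge and then discard it. A medium change after about six hours sacrifices very little enzyme, since expression will barely have started, whereas a change after several days would throw away product. Extra handling is the smaller concern, as suspension-adapted CHO cells generally tolerate 200 × g well, leaving 1 mL protects the pellet, and you already have viability counts.

Keep both washes, and add one further exchange after about six hours of shaking, spinning the cells into fresh, warm doxycycline-free medium. Handle the repressed control identically with doxycycline present, then leave everything until day five.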